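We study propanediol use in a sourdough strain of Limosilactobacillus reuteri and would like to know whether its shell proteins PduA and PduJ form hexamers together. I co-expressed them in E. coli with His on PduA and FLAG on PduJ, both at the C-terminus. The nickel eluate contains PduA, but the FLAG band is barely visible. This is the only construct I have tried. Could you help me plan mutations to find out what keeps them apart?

The usual approach trusts one tagging arrangement, but tag position can hide real mixing through bait degradation or weaker signals from same-end tags. Postpone the mutations. Express each protein with either terminus tagged, checking solubility and extra bands, then co-express all four combinations, retaining insoluble versions. Include His-tagged plus FLAG-tagged PduA as the standard for efficient mixing. Build on whichever combination gives abundant, intact bait and the strongest partner band. Opposite ends work better for Synechocystis CcmK3 and CcmK4, but that evidence is qualitative, so let your own screen decide.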